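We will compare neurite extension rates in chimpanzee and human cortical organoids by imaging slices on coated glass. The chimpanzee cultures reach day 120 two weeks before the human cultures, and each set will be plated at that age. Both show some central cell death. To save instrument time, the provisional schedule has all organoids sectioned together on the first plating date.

Each species will instead be sectioned on its own plating day and plated after 1–3 hours of incubator recovery. Shared sectioning would leave the human slices floating for two weeks. Even a few days can impair attachment, so handling could masquerade as a species difference. We will tolerate necrosis in the intact organoids and include healthy rings, since dead cores tend to detach while rims adhere and sprout. Because the supporting evidence is qualitative, any longer interval will first be checked against same-day plating within one batch.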